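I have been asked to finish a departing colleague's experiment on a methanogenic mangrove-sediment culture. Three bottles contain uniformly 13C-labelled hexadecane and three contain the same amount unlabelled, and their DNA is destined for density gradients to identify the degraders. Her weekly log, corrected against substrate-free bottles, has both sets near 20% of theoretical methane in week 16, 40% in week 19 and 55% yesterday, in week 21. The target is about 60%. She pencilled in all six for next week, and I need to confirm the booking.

The standard plan is a single harvest day, and its weakness is that equal age need not mean equal progress. Methanogenic cultures given fully labelled long-chain alkanes sometimes fall many weeks behind their controls. A date borrowed from unlabelled records can then produce too little heavy DNA and communities at different stages. Without readings from the labelled bottles, I would spread their harvests later and more widely.

But I have those readings. Both sets passed through the same conversions in the same weeks, right up to yesterday. This culture shows no delay, so one date already gives matched samples. Staggering would only cost me my triplicates.

They are gaining about seven percentage points a week, which puts next week close to the target. I will confirm the booking, take a final methane reading and harvest all six together. Then I will run the gradients and look for taxa enriched in the labelled heavy fractions relative to the same fractions from the controls. Waiting longer would just give cross-feeding more time to spread the label.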